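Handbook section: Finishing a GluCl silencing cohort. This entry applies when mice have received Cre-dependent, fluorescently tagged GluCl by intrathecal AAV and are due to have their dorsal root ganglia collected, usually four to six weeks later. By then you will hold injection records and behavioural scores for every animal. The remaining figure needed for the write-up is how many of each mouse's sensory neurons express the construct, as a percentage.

1. Label tag mRNA by amplified in situ hybridisation, because the protein can be too faint to count even after immunostaining.
2. Run a negative-control probe on matching sections, since this defines background.
3. Report the percentage of neurons above that background's mean + 2 SD, so that calls follow one rule.
4. Score Cre-negative mice given identical virus, because leak only appears where vector is present.
5. Substitute antibodies only if a pilot gives distinct positives matching hybridisation. Their shortfall has been observed but never quantified, and may vary between preparations.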